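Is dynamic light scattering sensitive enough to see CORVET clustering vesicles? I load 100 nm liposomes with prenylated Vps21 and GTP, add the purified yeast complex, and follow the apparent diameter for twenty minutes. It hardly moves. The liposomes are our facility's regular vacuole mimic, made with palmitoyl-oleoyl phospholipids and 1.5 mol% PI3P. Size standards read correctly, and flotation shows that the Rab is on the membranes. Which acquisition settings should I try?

Light scattering responds strongly to large clusters, so you probably have few to detect. CORVET's lipid requirements apply whichever instrument watches the reaction, and your mixture misses two of them.

First, efficient tethering takes about 10 mol% PI3P, nearly seven times what you have. Second, a palmitoyl-oleoyl background performs poorly even at that level, possibly because it packs too tightly. Don't switch to just dilinoleoyl PC/PE plus PI3P, either, because something else in the full mixture also matters.

Make the next batch from dilinoleoyl PC (37.6 mol%), dilinoleoyl PE (18), dilinoleoyl PS (4.4), dilinoleoyl PA (2), soy PI (18), long-chain PI3P (10), ergosterol (8), diacylglycerol (1) and fluorescent PE (1). Pick a dye that your laser does not excite. Keep your current settings, and look for a size increase that disappears when you omit either Vps21 or CORVET.

Support for the precise percentage is thin, and vesicle size, Rab density or protein concentration could move it. You can check by making a series that reaches at least 10 mol% PI3P, trading it against PC alone.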